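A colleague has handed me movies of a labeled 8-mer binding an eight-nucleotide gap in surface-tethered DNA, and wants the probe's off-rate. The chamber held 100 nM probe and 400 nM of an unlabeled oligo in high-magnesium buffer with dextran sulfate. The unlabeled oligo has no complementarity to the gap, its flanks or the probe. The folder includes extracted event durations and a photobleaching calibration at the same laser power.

These traces arise because a probe becomes visible as a spot when it pairs with the gap, and disappears when it leaves or bleaches. Before converting durations into a rate, I should ask whether anything else could end an event.

A few hundred nanomolar of an oligo complementary to the same gap can shorten dwells, even without a designed toehold. That effect is not seen consistently across labs, so with such an oligo I would check by titrating matched and mismatched versions. This oligo, however, cannot pair with either the construct or the probe. It has no way to compete for those base pairs, and I do not need a competitor series.

I will do the standard analysis. I will fit the duration distribution, allowing for the shortest detectable event. If one exponential describes it, the off-rate is 1/τ minus the calibrated bleaching rate. If it needs two, I will report both components and their populations. Resampling molecules will give the uncertainty, and I will quote the result for this buffer and temperature.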